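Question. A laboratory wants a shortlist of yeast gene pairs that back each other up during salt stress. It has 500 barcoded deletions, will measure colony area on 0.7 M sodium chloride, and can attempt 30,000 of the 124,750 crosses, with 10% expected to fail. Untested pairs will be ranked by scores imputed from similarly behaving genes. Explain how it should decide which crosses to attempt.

Model answer. Most candidates will be judged through stand-ins, chosen from fragmentary evidence. Recognizing a good stand-in requires seeing both items in the same circumstances. Under random sampling, each such occasion needs two lucky draws, so its probability is the sampled fraction squared.

Usable coverage here is about 22%. Scattered crosses would let two genes be compared against only about 23 common partners. Some apparent neighbors would probably be accidents, putting neutral pairs on the shortlist and leaving truly redundant ones off it.

Although scattering is preferred at 60% coverage or more, at 50% or less a random reference panel crossed against all genes can give better imputation. The explanation is unproven and independent results are inconsistent. The laboratory should therefore thin a comparable dense map many times under both designs, including the 10% failures, and see which better recovers the negative interactions.

If the panel is better, it should reserve about 950 attempts for validation and take the largest m for which m(500 − m) + m(m − 1)/2 fits the remainder. This gives 62 genes and 29,047 crosses, with about 50 shared partners after random failures. The 62 should be drawn by lot and crossed with every other gene, including one another. Validation pairs should be drawn at random outside the panel, omitted from similarity and feature calculations, and compared with their predictions before the shortlist is trusted.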